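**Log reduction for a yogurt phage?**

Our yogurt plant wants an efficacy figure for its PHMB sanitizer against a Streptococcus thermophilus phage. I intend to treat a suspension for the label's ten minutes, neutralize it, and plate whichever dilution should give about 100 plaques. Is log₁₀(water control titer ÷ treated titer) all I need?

**Best answer:** Use that formula once you know the counts are consistent. PHMB can give erratic titers with lactococcal 936-group phages, making a single plate misleading. Whether yogurt phages respond that way isn't established, so it is worth checking yours.

First, neutralize some sanitizer and add phage to it, adding the same quantity to water. If you get distinctly fewer plaques from the neutralized sanitizer, improve that step and try again.

Next, take treated and control samples at 2, 10, 20 and 30 minutes. Using your host's usual medium, plate a full tenfold series that runs past the point where you expect no plaques. Convert each count to a titer by dividing by the volume plated and the total dilution fraction, including the neutralizer step.

Look for titers that climb with longer exposure, or dilutions that contradict each other, by more than the water samples vary. If you find either, give the plant only a minimum survival figure, the highest well-supported titer at ten minutes or beyond. If you find neither, apply your formula and report a log reduction in plaque-forming units.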